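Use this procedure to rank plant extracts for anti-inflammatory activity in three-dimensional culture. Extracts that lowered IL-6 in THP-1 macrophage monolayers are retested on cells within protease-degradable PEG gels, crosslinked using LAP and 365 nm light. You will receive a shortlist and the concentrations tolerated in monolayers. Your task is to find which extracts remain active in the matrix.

1. Reserve some suspension cells for differentiation on plastic. These serve as your marker reference.
2. Mix the remaining, untreated monocytes into precursor at 5 million/mL and photocure. This choice matters most. Carrying the monolayer routine over and embedding finished macrophages can leave few living cells to screen, even at light doses harmless to monocytes. Greater vulnerability to radicals may explain this.
3. Mature the embedded cells for 72 hours in 200 nM PMA, using RPMI with 10% serum. Withhold PMA from several gels to provide a monocyte baseline.
4. Rinse twice or more, then supply PMA-free medium before adding extracts and stimulus. Leftover PMA can raise background secretion.
5. Validate a small batch before screening, because this order has not helped consistently across laboratories. Image live and dead cells on days 1, 3, and 7. Digest spare gels with collagenase and confirm that CD11b and CD68 staining resembles your reference.
6. Divide IL-6 by the number of surviving cells, since an extract that kills cells could otherwise appear anti-inflammatory.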